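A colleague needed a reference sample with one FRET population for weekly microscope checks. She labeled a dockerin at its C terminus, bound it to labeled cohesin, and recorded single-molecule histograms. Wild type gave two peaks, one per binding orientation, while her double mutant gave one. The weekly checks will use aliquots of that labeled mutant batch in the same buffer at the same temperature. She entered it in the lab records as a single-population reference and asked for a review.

Her reading is sound. A vanished peak can mislead when a mutant will later be used without dyes, because a dye can destabilize one orientation and make a weak mutation look complete. That case calls for measuring labeled and unlabeled mutant in an independent assay. Here, however, the reference is the very material she measured, under the same conditions. Whatever the dye contributes will also be present in every weekly check. Use the FRET fractions directly, record the peak's position and width, and approve the aliquots.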